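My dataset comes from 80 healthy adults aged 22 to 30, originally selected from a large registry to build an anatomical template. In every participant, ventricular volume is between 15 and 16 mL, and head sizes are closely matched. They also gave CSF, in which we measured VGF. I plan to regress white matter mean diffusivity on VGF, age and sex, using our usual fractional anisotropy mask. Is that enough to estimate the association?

Yes, go ahead with that model. Extra adjustment matters when ventricles differ appreciably between people, as in older cohorts, because large ones may dilute CSF proteins while inflating diffusivity through fluid in white matter voxels. Your participants have practically identical ventricular volumes and similar heads, so such differences cannot be generating a slope. Fit diffusivity ~ VGF + age + sex, examine the residuals as usual, and report the VGF coefficient with its confidence interval. Present it as a cross-sectional association in this selected group of young adults.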